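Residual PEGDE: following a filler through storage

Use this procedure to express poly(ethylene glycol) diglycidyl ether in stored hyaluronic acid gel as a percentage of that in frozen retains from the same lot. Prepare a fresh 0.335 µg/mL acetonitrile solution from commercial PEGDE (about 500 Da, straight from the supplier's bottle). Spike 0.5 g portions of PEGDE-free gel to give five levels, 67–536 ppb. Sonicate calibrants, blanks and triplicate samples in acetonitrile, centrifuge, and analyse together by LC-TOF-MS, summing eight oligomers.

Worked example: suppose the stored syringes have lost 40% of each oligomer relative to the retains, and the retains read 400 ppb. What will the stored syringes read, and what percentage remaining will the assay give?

Let's start with what ordinary calibration assumes: that the standard is a single pure compound, so the mass we weigh is the mass of analyte. Commercial PEGDE doesn't meet that description. It is a mixture of chain lengths and can contain water, diols and chlorinated by-products. If only 80% of the weighed material were PEGDE, our calibrants would be weaker than labelled and our concentrations would read 25% high.

Now we carry that error into the requested result. Stored syringes and retains are read together against one calibration line, so both are multiplied by the same factor. In our illustration, readings of 400 and 240 ppb would really be 320 and 192 ppb, and both pairs give 60%. Even a large purity error cancels, although it would matter if we were testing against an absolute residue limit.

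Treating eight oligomers as one compound also assumes that their proportions stay fixed, because they need not ionise equally. Preferential loss of certain chain lengths could distort the sum. Here, however, each falls by 40%, so the summed signal falls by 40% whatever the individual response factors are.

Finally, we rely on comparable extraction from a gel that has been stored or frozen. These small, neutral oligomers dissolve readily in aqueous acetonitrile, and both samples come from one lot, so we have little reason to expect an appreciable difference in recovery. The spikes correspond to 0.1–0.8 mL of solution, and we make every tube up to the same total acetonitrile volume as usual.

The stored syringes will therefore read about 400 × 0.60 = 240 ppb, comfortably inside the 67–536 ppb calibration range. The assay will give 240/400 × 100 = 60% remaining relative to the frozen retains, and that percentage holds without a certified standard.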